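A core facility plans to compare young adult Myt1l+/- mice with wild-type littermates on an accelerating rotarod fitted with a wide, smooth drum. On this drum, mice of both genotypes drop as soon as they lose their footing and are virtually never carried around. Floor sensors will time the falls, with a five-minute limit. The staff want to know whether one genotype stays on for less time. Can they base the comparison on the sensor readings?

The right measurement follows from the way a trial unfolds.

1. A mouse begins by walking as the drum speeds up. Let A be the time until it first clings through a complete turn. If it never does so, let A be the time at which the trial ends.
2. Let B be any time it stays on after that first turn. Its recorded latency is then F = A + B, capped at 300 seconds.
3. Average within each genotype and subtract one group from the other. The differences obey ΔF = ΔA + ΔB.
4. When mice ride the rod, ΔB can account for most of ΔF. That happens in young adult Myt1l+/- mice on C57BL/6N when they can cling, since they fall early with no detectable difference in time to first rotation. Measuring only A then misses the effect, while measuring only F conceals when it arises. Such experiments call for both times and a count of turns.
5. On this facility's drum, however, neither genotype rides around. B is zero in virtually every trial, so ΔB is negligible and ΔF is effectively ΔA.

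A second timer would therefore duplicate the first. This is true whether any difference comes from balance, strength, weight or motivation, because there is no later phase to separate out.

The ordinary procedure follows. Give both groups the same acceleration, number of trials and rest periods, with the operator unaware of genotype. Let the sensor record each fall, and enter 300 seconds for any mouse that lasts to the limit. Average each animal's trials within each day, so that the mouse is the unit of comparison. Then estimate the genotype difference with its confidence interval and report it as a difference in time on the drum.

The facility should go ahead with the sensor readings alone.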